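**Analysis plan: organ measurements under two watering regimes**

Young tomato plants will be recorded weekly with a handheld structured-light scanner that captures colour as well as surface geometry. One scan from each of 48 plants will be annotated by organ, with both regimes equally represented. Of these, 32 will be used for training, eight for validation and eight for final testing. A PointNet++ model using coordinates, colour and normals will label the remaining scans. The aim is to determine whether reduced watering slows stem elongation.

The search for training jitter will deliberately exceed physically plausible noise. Jitter at the scanner's stated accuracy may be ineffective, whereas 4-11% of plant height can improve stem F1 by around 15 points despite erasing organ shapes, probably by discouraging memorisation of positions.

Clouds will be scaled to unit height, and normals will be computed once beforehand. Independent Gaussian noise will be redrawn for every training coordinate at each load, without clipping. Colours, normals, labels and evaluation scans will not be perturbed. Candidate standard deviations will be 0, 0.02, 0.04, 0.08 and 0.12, and none will be excluded on appearance. Larger values will follow if performance is still increasing.

We will select within the plateau of validation stem F1, averaged over five seeds, because class averages understate stem changes. We will also check that validation loss no longer rises during training. Since supporting evidence is sparse and this scanner's colour may be less informative than a camera rig's, the chosen model will be compared with the zero-noise model on the test plants.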